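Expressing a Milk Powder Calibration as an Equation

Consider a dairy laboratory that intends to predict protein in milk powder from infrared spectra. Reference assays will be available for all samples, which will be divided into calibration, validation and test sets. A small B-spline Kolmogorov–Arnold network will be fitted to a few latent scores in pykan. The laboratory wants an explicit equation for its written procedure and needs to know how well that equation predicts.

Spectral scores can support a fully reproducible network without yielding a reproducible equation. For tahini infrared data in pykan 0.2.8, rerunning one seed restores the network's score, yet the converted equation can be excellent on one occasion and useless on the next. This has not been established for milk powder, so the laboratory should build the check into its calibration.

First, plan runs at ten seeds, with about six repetitions at three of them. The seed behind the final equation must be one of those three. Changing seeds alone cannot show whether any one seed repeats.

Second, in each run, pass the complete calibration set through the network before converting. Then refit the constants for 200 steps with the sparsity penalty removed. The combination typically gains a few hundredths in R² on tahini and almost nothing on mango, and it does not eliminate failures. Save each equation as soon as it exists.

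Third, predict the validation powders with the equation (e) and its network (n), and calculate

Fidelity = 1 − Σ(e − n)²/Σ(n − mean(n))².

A value of 1 means exact agreement, and excluding values below 0.5 is one way to remove gross failures. Calculate R² against the protein assays as well, because an equation with high fidelity can still fall about 0.1 short of its network.

Fourth, report the spread within seeds, the spread across seeds and the failure counts. Select on validation accuracy and fidelity while the test set is still closed.

The repetitions determine how to finish. If they agree, test and adopt the selected equation. If they differ, try converting from a common checkpoint with all random generators reset. Should differences persist, test the saved, validated equation and use it for similar powders. If the procedure also demands that reruns reproduce the formula, train instead with an elementary edge basis such as Chebyshev polynomials, which needs no conversion. Set the seed before weight initialisation, scale and clip the inputs to [−1, 1], select the basis by cross-validation, and take that equation to the test set.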